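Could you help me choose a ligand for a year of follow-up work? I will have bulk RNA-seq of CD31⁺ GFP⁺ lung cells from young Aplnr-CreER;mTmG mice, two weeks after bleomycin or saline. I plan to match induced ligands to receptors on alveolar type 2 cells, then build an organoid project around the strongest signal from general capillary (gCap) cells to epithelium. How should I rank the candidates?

Your project needs the ligand to come from capillaries, yet your driver also labels some arterial and venous endothelium. Those vessels hold about 4% of labeled cells in lung sections, and a ligand strongly induced there could head your list. Capillary markers will not rule this out, since labeled veins also express Gpihbp1 and Npr3.

Treat the dataset as gCap-enriched Aplnr-lineage endothelium, and use induction and receptor expression to draw up a shortlist. Then let location decide. Probe each shortlisted transcript in reporter sections matched for age, treatment and time point, identifying veins and arteries by anatomy together with Slc6a2 and αSMA staining.

If you sort fresh cells for the organoids, try CD157⁻ and Kit-high gates first. Validate purity and yield, because selecting for high Kit may lose activated gCap cells.

Set aside ligands induced only in arteries or veins, and give the year to the highest-ranked one that rises in GFP⁺ alveolar capillaries.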